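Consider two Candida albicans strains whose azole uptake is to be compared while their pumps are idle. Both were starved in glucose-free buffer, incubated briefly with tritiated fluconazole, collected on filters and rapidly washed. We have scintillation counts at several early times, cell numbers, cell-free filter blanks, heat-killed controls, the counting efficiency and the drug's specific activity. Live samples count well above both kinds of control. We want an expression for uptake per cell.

The standard approach loads starved cells in buffer, and its weakness appears when coumarin-tagged azoles are viewed by microscopy. Those probes may give no visible signal without rich growth medium, even in susceptible cells. Here, however, the label is tritium. Counting detects small amounts of drug, and the live samples already exceed the controls, so the standard calculation applies.

Suppose a filter holds N cells, each containing q moles of drug. With specific activity S, in disintegrations per minute per mole, they produce NqS disintegrations per minute. The counter records a fraction E of these. Instrument background and drug stuck to the filter and cell surfaces add B counts per minute, estimated from an equal number of heat-killed cells. The observed count rate is therefore

C = ENqS + B.

Rearranging gives

q = (C − B)/(ENS).

Calculate q at each time and fit the initial linear portion to obtain the uptake rate. Compare the strains' rates across independent cultures. Starvation serves its intended purpose here by suppressing energy-dependent efflux.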